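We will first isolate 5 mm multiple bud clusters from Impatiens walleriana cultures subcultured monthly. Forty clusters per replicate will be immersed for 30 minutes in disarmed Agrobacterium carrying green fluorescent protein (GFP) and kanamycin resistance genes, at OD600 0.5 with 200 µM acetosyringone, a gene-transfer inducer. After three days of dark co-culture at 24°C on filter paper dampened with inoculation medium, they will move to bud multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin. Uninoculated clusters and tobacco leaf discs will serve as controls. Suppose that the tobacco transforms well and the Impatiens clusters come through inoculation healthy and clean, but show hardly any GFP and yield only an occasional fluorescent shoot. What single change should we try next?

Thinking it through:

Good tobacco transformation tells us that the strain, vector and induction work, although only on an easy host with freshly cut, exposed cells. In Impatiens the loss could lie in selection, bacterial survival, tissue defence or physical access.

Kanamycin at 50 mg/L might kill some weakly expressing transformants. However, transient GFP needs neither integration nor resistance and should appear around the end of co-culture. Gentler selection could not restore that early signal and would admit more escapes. Carbenicillin is another matter, because adding it on day three ends the bacteria's opportunity to deliver DNA. Has transfer finished by then? Tobacco shows only that three days is enough for tobacco. With the clusters healthy and free of overgrowth, nothing forces us to stop so soon.

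Still, poor access or weak bacteria could produce the same picture, and no argument from these observations singles out timing. It took experiments on Impatiens bud cultures to suggest that they usually respond poorly to anything up to five days, and much better to six or seven. Nobody has established why, and many other plants do best with a short exposure. The longer period is workable because nearly dry filter paper holds bacterial growth in check.

The single change should therefore be a six-day co-culture, keeping the paper barely damp and inspecting it for drying or overgrowth. A few three-day plates, scored for GFP on the same date, will show whether the extra time helps. My confidence is moderate, since the support for this timing is limited.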